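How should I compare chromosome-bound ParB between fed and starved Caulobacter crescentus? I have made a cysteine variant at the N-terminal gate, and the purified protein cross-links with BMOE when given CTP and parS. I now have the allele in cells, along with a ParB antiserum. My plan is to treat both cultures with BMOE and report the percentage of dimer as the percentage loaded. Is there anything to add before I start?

I would change the primary assay. BMOE captures gates that are closed at that moment, and a gate that closed during loading need not remain closed.

In Bacillus subtilis, the T22C gate reporter works well in the tube but gives barely detectable dimer in cells with every parS present. That ParB nevertheless forms bright foci, so much of it apparently sits in partition complexes with an open gate. Blocking hydrolysis is no remedy, because E78Q and E111Q close largely without parS and change the binding profile. Your homolog needs its own test, but success with purified protein does not validate the cellular readout.

Here is what to do.

1. Keep hydrolysis-proficient ParB. Fix both cultures with formaldehyde, shear the chromatin, save an input sample and immunoprecipitate with your antiserum. Tags can reduce enrichment.
2. Run qPCR at the parS sites, their flanks and a distant locus. With efficient primers, recovery is f × 2^(Ct input − Ct IP), where f is the amount of lysate saved as input divided by the amount immunoprecipitated.
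3. Establish background. A parS-free strain is ideal, but ParB–parS is essential in Caulobacter, so you will probably need the distant locus and a preimmune control instead.
4. For totals, perform ChIP-seq, ideally with a spike-in. Choose windows covering the entire enriched region and sum the background-subtracted signal. Peak height would confuse a change in spreading with a change in amount. Report relative occupancy.
5. Check the trend by imaging the fraction of fluorescent ParB in foci.

If gate conformation also interests you, first see whether cross-linking separates cells with normal parS binding from a control without it, such as a matched, additionally expressed DNA-binding mutant. Include a C-terminal cysteine reporter, analogous to B. subtilis E279C, to show that the chemistry works. Only pursue finer comparisons if those extremes separate.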